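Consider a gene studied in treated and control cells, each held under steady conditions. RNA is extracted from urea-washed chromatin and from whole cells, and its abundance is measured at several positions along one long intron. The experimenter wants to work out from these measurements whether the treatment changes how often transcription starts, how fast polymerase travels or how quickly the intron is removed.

At steady state, a segment's abundance equals its production rate multiplied by its lifetime. If few polymerases terminate inside the intron, every segment is produced at the productive initiation rate F.

A segment at position x first waits (L − x)/v for polymerase, moving at speed v, to finish an intron of length L. It then waits 1/ks for processing. After excision, degradation moving 5' to 3' at speed kd takes x/kd to reach it. If the sample holds a fraction f of the excised lariats, then:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Assuming that chromatin is purely nascent sets f to zero. Faster splicing then removes a constant from a declining profile, tilting the treated/control ratio downward. However, the full slope is F(f/kd − 1/v), which vanishes when f/kd equals 1/v. Faster splicing then scales all positions equally, just as reduced initiation does. This requires slow degradation and is unlikely in typical long mammalian introns.

The procedure follows from the equation.

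1. Examine the calibrated control profile in total RNA, where f = 1. A decline implies kd > v. Adding a constant lifts the low 3' end proportionally most, so a rising ratio indicates slower splicing. If the control climbs, a rising ratio instead indicates faster splicing.

2. Constrain v by polymerase profiling. Gene-body occupancy varies inversely with speed, so termination-window reads divided by gene-body reads track speed, given constant termination dwell time.

3. Fit both ratio profiles for a shared chromatin f and the changes in F and ks. Use replicate errors and inspect the posteriors across plausible baseline rates.

4. Predict chromatin from a total-only fit with f = 0. A missing decline supports retention, for which existing evidence is limited and indirect.

5. Check the spliced/unspliced ratio, which equals splicing rate over mRNA decay rate, after measuring both half-lives.

The derivation holds kd fixed, so also test whether slower degradation explains a rising ratio. Expect the direction of a processing change to be firmer than its magnitude.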